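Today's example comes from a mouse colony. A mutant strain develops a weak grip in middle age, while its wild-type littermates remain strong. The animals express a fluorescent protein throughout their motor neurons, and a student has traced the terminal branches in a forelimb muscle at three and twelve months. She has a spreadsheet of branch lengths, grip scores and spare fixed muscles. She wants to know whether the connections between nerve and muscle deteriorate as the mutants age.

Ask yourselves what her label shows. It fills a branch whether or not that branch carries an intact synapse. Motor axons can also sprout in diseased muscle, so she could measure more nerve in an animal with fewer sound connections.

Fruit flies illustrate the danger. In aging mutants with poor flight, arbors often grow or hold steady while synaptic proteins disappear from their boutons. The fraction of boutons retaining Synapsin and dPak is the more consistent sign of decline. Let us carry that reasoning over to her mice.

First, she stains both ages for each side of the synapse. In a mouse, synaptophysin marks the presynaptic vesicles, and acetylcholine receptors mark the postsynaptic side.

Second, she images the same part of the same muscle to a constant depth, since sampling more volume yields more length.

Third, she traces branches and identifies terminals using only the neuronal fill. If she searched by synaptophysin, every terminal that had lost it would escape her count.

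Fourth, and this matters most, she fixes thresholds from young controls and calculates, for each marker, 100 times the positive terminals divided by all terminals.

Fifth, she reports the raw terminal count as well as density, which is 1,000 times that count divided by length in micrometers. Elongation by itself drives density down. She also notes receptor patches with no nerve, because a fully withdrawn terminal leaves no fill to count.

Sixth, she tests the genotype-by-age interaction against littermates, letting length move either way, and compares the outcome with grip at both ages.

Excess marker loss would support a maintenance defect even in a growing arbor, although proving failed transmission takes physiology. The fly evidence comes from small samples and cannot predict what length will do in her strain. She should therefore begin with a few of those spare muscles to learn the direction and size of the changes.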